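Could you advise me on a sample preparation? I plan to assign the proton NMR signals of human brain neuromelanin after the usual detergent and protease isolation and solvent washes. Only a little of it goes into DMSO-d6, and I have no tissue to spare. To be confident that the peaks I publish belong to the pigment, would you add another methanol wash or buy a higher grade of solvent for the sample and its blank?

Put the effort into extracting the same pellet three times with fresh DMSO-d6, and compare the spectra before assigning them. Solvent-washed neuromelanin can still give peaks that appear at first and later vanish, because a minor soluble component can dominate when so little dissolves. Another methanol wash would not show that such compounds were gone, and purer solvent does nothing about what arrives with the solid.

For each round, stir very slowly for 48 hours, using 0.7 mL for about 1.0 mg of starting pigment. Centrifuge and keep each supernatant in its own tube. Include an internal standard, leave the acquisition settings unchanged, and discount anything seen in a tissue-free blank taken through your tubes and reagents. You will need several days but no further tissue.

Follow each peak relative to the persistent dolichol signal at 5.1 ppm. Loss shows that a compound is separable and leaves its origin open, while survival does not establish a covalent bond. Should all the signals weaken together, rely on diffusion spectroscopy of the first extract. Should only some drop away, publish assignments from the later extracts.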